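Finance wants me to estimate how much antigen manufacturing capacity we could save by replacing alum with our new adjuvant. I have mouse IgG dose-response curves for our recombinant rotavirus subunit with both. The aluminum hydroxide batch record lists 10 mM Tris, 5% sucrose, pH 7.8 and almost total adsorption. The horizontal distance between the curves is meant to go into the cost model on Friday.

First I need an alum curve with 140 mM NaCl in the final mixture. Our batch had almost no salt, which can weaken alum however completely it adsorbs, so part of the apparent saving might be available from saline. I will request salted alum, the original and the new adjuvant side by side, over a hundredfold antigen range, with aluminum matched between alum arms and binding and epitopes rechecked. The evidence is too thin for a correction factor. Until I can use the better-responding alum as the baseline, my estimate stays provisional.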